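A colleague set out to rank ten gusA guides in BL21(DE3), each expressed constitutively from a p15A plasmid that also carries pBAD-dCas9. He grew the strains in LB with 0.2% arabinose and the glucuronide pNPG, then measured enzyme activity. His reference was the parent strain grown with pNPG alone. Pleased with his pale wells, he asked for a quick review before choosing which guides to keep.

Inducing with 0.2% arabinose is routine, but here it can produce pale wells with no working guide at all. That dose suppresses GusA, probably by catabolite repression. Adding it to the reference would make the comparison fair without recovering the range needed for ranking.

He should repeat the assay with no arabinose. In this kind of construct, basal dCas9 expression can give good guides about 100-fold knockdown.

He should first dilute a no-guide strain and a few promising guide strains 1:50 into selective LB with 1 mM pNPG and no added sugar, keeping a second no-guide culture without pNPG. After three hours at 37°C, he should wash the cells, record OD600, permeabilize with SDS and chloroform, and follow hydrolysis of fresh pNPG at 405 nm. Knockdown is the induced control's linear rate per OD600 divided by the guide's, using equal cell volumes.

If pNPG raises the control roughly 100-fold and good guides approach baseline, he can rank all ten this way. Uniformly weak guides would justify trying very low arabinose doses that leave control activity intact.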